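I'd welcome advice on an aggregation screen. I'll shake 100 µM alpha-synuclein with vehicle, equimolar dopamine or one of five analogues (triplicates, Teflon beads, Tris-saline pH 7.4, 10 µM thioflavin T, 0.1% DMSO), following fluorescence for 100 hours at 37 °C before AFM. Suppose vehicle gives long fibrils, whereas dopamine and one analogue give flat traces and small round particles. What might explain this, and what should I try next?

Let's follow a synuclein molecule through the run. In vehicle, it repeatedly meets Teflon and the air-water interface, where nuclei form. It joins a growing fibril, and the bead breaks that fibril to create more growing ends.

It also meets thioflavin T. Could the dye be steering the outcome? It can modestly shift aggregation kinetics, but we have only one dye per ten proteins or compound molecules, it binds mainly to fibrils, and vehicle wells make long fibrils in its presence. It is very unlikely to explain a switch to round particles.

With dopamine, our molecule's surroundings change within hours. At pH 7.4 and 37 °C in air, dopamine oxidises to quinones, aminochrome and eventually dark polymers, releasing peroxide. The protein's methionines can be oxidised, and quinone products can bind or crosslink it, trapping it in oligomers that elongate poorly. For much of the 100 hours, we are therefore testing oxidation products. The active analogue may simply oxidise similarly.

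Those products can also absorb light and quench thioflavin T, enough to exaggerate inhibition. Quenching cannot remove fibrils from an AFM image, though. Our remaining concern is what lands on the mica, because AFM samples only what sticks, and oxidised dopamine can make round particles itself.

Our likeliest reading is real suppression of fibril formation, with protein diverted into small oligomers through oxidation chemistry. Next, we pellet the end products, quantify the soluble protein, and examine it by size exclusion and SDS-PAGE. We image compounds aged without protein, add them to finished fibrils to measure immediate quenching, and use mass spectrometry to seek methionine oxidation and adducts. Finally, we repeat under low oxygen with a matched vehicle, expecting fibrils to return if oxidation is required, and test whether isolated particles seed fresh monomer. Poor seeding would support an off-pathway product.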